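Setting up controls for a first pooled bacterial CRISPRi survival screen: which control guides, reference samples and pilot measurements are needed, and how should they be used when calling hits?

Include 500 to 1,000 non-targeting guides, guides against neutral genes, essential-gene guides to confirm knockdown, and any known survival genes as positive controls. Avoid template-strand guides as negative controls, since even their mild knockdown of ribosomal genes may improve survival.

Sequence the plasmid pool, then uninduced, immediately pre-stress, treated and mock-treated samples from three independent cultures. Give treated and mock samples matched generations of outgrowth, which dilutes dead-cell DNA.

Pilot knockdown timing and a CFU kill curve in the induced strain. Aim for 10 to 50% survival to find sensitised strains, or about 1% for protected ones, keeping 500 survivors and 300 reads per guide.

Compare treated with mock in MAGeCK, using non-targeting guides for normalisation and the null distribution. Filter on pre-stress counts, and require FDR below 0.05 with two agreeing guides. Score any template-strand guides separately, using them for essential genes whose strong guides have dropped out. Flag genes depleted before stress, since slow growth alone often protects, and validate hits individually.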